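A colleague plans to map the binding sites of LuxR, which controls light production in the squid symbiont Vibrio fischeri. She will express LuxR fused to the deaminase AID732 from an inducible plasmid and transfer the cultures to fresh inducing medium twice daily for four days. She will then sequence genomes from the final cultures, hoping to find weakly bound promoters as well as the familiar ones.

The part to change is the single harvest on day four, which assumes that heritable edits keep becoming more frequent. That assumption fails for LasR–AIDΔ in Pseudomonas aeruginosa lacking uracil-DNA glycosylase, where bulk promoter editing is highest at around 24 h and lower after additional induction and transfers. Her regulator, host and enzyme all differ, so her cultures may peak at another time or show no decline. The greater activity of AID732 does not settle the matter.

She should pencil in 24 h and run a short time course. From three independently induced cultures, she should save pellets at 12, 24, 36 and 48 h, amplify two or three known LuxR targets, and Sanger-sequence the bulk products. These must be targets with detectable editing, because even a true binding site can stay blank.

If editing climbs throughout or flattens, she should take the earliest time that gives the maximum, even if that is beyond 24 h. If it sinks by more than the cultures differ from one another, she should send the peak pellets for genome sequencing.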